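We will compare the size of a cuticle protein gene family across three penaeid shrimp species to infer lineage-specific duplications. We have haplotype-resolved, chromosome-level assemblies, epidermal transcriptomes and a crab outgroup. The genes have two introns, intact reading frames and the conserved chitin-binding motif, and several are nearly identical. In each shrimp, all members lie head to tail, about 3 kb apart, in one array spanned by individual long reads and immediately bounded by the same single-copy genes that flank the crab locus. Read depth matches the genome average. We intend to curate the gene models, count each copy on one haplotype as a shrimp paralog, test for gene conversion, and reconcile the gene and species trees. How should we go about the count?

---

Nearly identical copies make me ask first whether alleles have been assembled as separate genes, which can happen in heterozygous shrimp genomes. Here the haplotypes are resolved, and individual long reads span each array. One read comes from one DNA molecule, so copies lying along it must be neighbors on the same chromosome. Counting one haplotype will not count alleles twice.

The opposite error would be collapse of similar repeats. If two real copies had been merged, their reads would pile onto one and roughly double its depth. Depth matches the genome average, and the spanning reads independently fix the length of the array, so I can dismiss that as well.

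Next I wonder whether these are all true members of the resident family. Retrocopies would ordinarily lack introns and land elsewhere, while decayed duplicates would tend to carry stops or frameshifts. These genes retain two introns, intact reading frames and the chitin-binding motif. Contaminant sequence would not be continuous with shrimp flanking genes on single molecules. Because those same genes bound the crab locus, the comparison concerns one ancestral location, and the regular head-to-tail arrangement is just what unequal crossing over produces.

That leaves the meaning of the high similarity. Gene conversion can homogenize old copies, making them cluster by species and resemble recent, independent duplications. This would affect where duplications are placed on the tree, but it would not change how many genes sit in the array. The plan already tests for conversion before reconciliation, which is the right place to deal with it, and the epidermal transcripts will support curation of exon boundaries even where reads cannot be assigned to a single copy.

I am confident that the count can go ahead as planned. Curate the models, count each copy on one haplotype per species as a paralog, including the nearly identical ones, then test for conversion and reconcile the trees.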